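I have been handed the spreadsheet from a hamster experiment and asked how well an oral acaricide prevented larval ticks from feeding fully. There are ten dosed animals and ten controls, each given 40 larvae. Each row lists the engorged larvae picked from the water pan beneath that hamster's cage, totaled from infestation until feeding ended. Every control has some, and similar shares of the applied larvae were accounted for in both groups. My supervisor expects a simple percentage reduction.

Could these numbers hide successful feeders? They could if they were differences between attachment counts, since overlooked larvae and late arrivals mask departures and flatter the drug. But these larvae came out of each animal's pan already engorged, so every one represents an observed, completed meal.

I will do the calculation as requested, using 100 × (C − T) / C, where C and T are the mean totals per control and dosed hamster. I will keep hamsters as my replicates and note how many dosed animals yielded any engorged larvae.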